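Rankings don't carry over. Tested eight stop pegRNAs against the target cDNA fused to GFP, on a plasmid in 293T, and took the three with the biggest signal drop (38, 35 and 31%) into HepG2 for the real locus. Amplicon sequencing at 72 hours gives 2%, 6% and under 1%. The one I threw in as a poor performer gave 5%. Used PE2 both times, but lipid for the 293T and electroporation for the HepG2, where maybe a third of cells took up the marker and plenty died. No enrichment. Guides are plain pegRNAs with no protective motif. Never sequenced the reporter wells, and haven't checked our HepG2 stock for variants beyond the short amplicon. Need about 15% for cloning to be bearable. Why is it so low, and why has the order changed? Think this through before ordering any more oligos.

My best bet is poor delivery, compounded by mismatch repair. If only a third of cells received the editor, 6% and 5% could already mean roughly 18% and 15% among those cells.

The order probably changed because 293T is largely deficient in mismatch repair, whereas HepG2 repairs some edits more readily than others. Chromatin differs too, and 38, 35 and 31% may be a tie. Those drops also probably overstate editing, since a targeted nickase can dim a plasmid reporter without writing anything. If I use that screen again, I'll sequence the wells and measure each pegRNA's background with Cas9 H840A lacking reverse transcriptase.

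I'll work in this order:

1. I'll check all eight designs against the genome for exon junctions, and my existing reads for variants under the spacer, PAM or extension. Wider sequencing can wait until before cloning.
2. I'll retest the 6% and 5% guides with gentler electroporation or less DNA, sort marker-positive cells at 48 hours, and sequence sorted and unsorted cells on days three and seven.
3. I'll add a parallel arm with dominant-negative MLH1 (PE4). A gain from sorting implicates delivery, and a further gain here implicates repair.
4. I'll rank the remaining valid guides directly in enriched HepG2.

If I'm still below 15%, I'll order the best two as epegRNAs to protect their extensions, use PEmax, and try a nicking guide while watching indels. No oligos are needed until then.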